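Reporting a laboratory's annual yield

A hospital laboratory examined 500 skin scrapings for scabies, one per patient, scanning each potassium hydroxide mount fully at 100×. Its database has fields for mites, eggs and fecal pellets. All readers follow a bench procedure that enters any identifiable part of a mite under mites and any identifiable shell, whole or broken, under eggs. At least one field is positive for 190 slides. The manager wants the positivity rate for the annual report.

Records with three fields can understate positivity when readers disregard mites cut by the blade or shells left after hatching. A slide bearing only such material is then entered as negative. In this laboratory, however, readers already enter those pieces as mites or eggs. Such slides are among the 190, and the ordinary calculation is appropriate.

1. Establish the denominator. It is the 500 slides examined. Because each patient contributed one slide, the proportion of slides is also the proportion of patients tested.

2. Establish the numerator. Count each slide once if any field is positive, which gives 190. Do not add the three field totals together, since a single slide may show several features.

3. Divide. Positivity is 190/500 = 0.38, or 38%.

4. Express the precision. The standard error is the square root of p(1 − p)/n. Here that is the square root of 0.38 × 0.62/500, or about 0.022. Taking 1.96 standard errors on either side gives an approximate 95% confidence interval of 34% to 42%.

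5. State the result with its counting rule, so that other laboratories can compare their figures. Suitable wording is: "Microscopy was positive in 190 of 500 patients (38%; 95% confidence interval 34% to 42%). Positive findings were mites or their parts, eggs or their shells, and fecal pellets. The remaining 310 patients were negative on microscopy."

6. Explain what the figure covers. It describes the yield among patients selected for scraping and does not estimate prevalence in the community. A scraping can miss the few sites that harbour mites, so a negative result does not exclude the diagnosis.

The manager can publish 38% as it stands, with no rereading of slides or upward adjustment.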